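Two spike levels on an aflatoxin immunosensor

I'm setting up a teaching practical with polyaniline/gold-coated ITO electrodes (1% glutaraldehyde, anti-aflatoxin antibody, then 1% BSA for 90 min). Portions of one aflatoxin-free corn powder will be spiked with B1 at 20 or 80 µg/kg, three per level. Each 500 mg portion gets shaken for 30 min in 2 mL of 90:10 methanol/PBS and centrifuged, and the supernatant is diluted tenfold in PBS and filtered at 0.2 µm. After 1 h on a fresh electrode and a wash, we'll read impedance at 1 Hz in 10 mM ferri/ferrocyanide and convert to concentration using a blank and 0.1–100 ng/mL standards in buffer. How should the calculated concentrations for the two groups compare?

At full recovery, your portions contain 10 or 40 ng of B1, giving 5 or 20 ng/mL in the extract and 0.5 or 2 ng/mL on the electrode. Both fall within your standards.

Impedance at 1 Hz largely reports how easily ferri/ferrocyanide exchanges electrons with the surface, so adsorbed corn oil or zein could look like bound toxin, and toxin-free corn might read above the buffer blank. However, dilution into PBS precipitates much of this poorly soluble material, filtration removes it, and BSA and washing limit what sticks. Both groups also carry the same amount of the same corn. With the usual calibration against log concentration, a shared signal offset multiplies both estimates by the same factor and preserves their ratio. To erase the difference, fouling would have to nearly saturate the surface or block most of the antibody, which is unlikely after this preparation.

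The samples also contain about 9% methanol, which the standards lack. This could weaken binding or change the response slope, moving the ratio somewhat away from four, but aflatoxin antibodies generally work at that solvent level. Extraction and filter losses should remove a similar fraction at both spike levels and largely cancel.

The 80 µg/kg group should therefore read clearly higher than the 20 µg/kg group, by roughly fourfold. The nominal values are 2 and 0.5 ng/mL, which you multiply by 40 to obtain µg/kg of corn. Absolute recoveries are less certain than the comparison because the standards are in buffer, and an unspiked extract would show students how much background the corn contributes.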